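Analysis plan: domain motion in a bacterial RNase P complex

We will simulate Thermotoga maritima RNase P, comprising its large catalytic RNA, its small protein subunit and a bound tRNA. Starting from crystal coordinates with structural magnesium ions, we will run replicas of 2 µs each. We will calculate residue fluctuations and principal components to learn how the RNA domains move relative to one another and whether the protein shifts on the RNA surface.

This RNA is held together by many tertiary contacts, including ones made by 2′-OH groups, and it must remain folded for microseconds. That makes the common choice of ff19SB/OL3 in OPC a poor default. OPC disrupts some intricate RNA folds on this timescale, often after 500 ns. In the ribosomal L1 stalk, it breaks much of the protein-RNA interface sooner still, with either ff14SB or ff19SB. How far that interface loss extends to other complexes is not established, but here it would mimic the protein shift we hope to measure.

Polarizable O3P will not be used. With ff19SB/OL3 it disorganizes some RNA-bound proteins within hundreds of nanoseconds, beginning in long loops and termini, while giving an appearance of wider sampling.

1. Production will use ff14SB/OL3 in SPC/E with matching ion parameters. Runs will be at constant pressure and 310 K, with hydrogen mass repartitioning and 4 fs steps.

2. Before production, we will define native protein contacts, protein-RNA interface contacts and RNA tertiary contacts from the crystal coordinates.

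3. We will plot the fraction retained in each set over the full 2 µs of every replica. Monitoring will continue even when the first 500 ns look stable.

4. Any supplementary OPC replicas will be matched to the SPC/E runs. Contact loss that repeats, lasts and is absent in SPC/E will be classed as probable damage, and we will inspect the affected regions before interpreting any additional motion.

5. We will track the structural metals. If one departs, we will first try restraints in a short run and examine its site, since metal release is outside our aims.

6. We will state that the SPC/E setup can make complexes too compact, so its stability is not proof of accuracy.

Our main account of domain motion will come from the SPC/E replicas, with contact histories presented beside the fluctuations and principal components.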